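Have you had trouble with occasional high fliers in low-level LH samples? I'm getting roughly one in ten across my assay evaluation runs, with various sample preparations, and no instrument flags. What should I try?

I don't have bench experience of my own, but sporadic highs across different preparations most often come from incomplete washing or particles in the sample. Both show up most at low LH and often raise no flag.

Start with 20 to 30 replicates each of zero calibrator and a well-spun, untreated low pool, and immediately repeat any flier from the same cup. Then follow the pattern:

1. If the zero also has fliers, suspect washing. Clean or replace the aspirate probes, check tubing and wash buffer lines for leaks or bubbles, and run the wash diagnostic.
2. If only serum has them and they don't repeat, suspect fibrin or debris. Allow full clotting, mix after thawing, spin at about 10,000 g for 5 to 10 minutes, and transfer the supernatant.
3. If they follow high samples, suspect carryover. Confirm with a high sample followed by three lows, then clean the sample probe.
4. If the same aliquot stays high, suspect its preparation or an interfering antibody. Compare treated and untreated portions, and confirm persistent highs on another platform. If you use heterophile blocking tubes on a Beckman Access or DxI, they can themselves raise LH severalfold in some sera, so test several individual samples, as one pool could miss it.

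If both sets are clean, repeat with each preparation in turn. If the zero still jumps after maintenance and a fresh reagent pack, send service the raw signals. Keep the fliers in your evaluation data, since excluding them flatters the precision.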